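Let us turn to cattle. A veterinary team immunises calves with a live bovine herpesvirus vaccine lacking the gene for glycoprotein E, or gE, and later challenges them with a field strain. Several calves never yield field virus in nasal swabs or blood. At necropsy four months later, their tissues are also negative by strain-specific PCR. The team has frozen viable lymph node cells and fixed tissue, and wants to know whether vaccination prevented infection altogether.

Most of you would count the PCR-negative calves and call them uninfected. However, a brief, contained infection can escape both swabs and late tissue samples. Ask what only the field virus could have made. The answer is gE.

So stimulate draining lymph node cells with overlapping gE peptides that the vaccine cannot encode. Measure the percentage of T cells making cytokines, and subtract the percentage in medium alone. Then stain tissue for gE and read it blind. Do both, because immune memory can survive the disappearance of antigen.

Now report three groups: overtly infected calves, calves with only reproducible traces, and calves negative on every valid test. That middle group probably controlled or cleared an infection, and must stay separate. Leave borderline cases unclassified.

We are borrowing this reasoning from Nef in SIV, where the evidence is itself slender. Check both assays in vaccinated, unchallenged calves and known infected calves, and verify that the vaccine still lacks gE. A trace does not show that virus is replicating now, nor can a negative prove it never entered.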